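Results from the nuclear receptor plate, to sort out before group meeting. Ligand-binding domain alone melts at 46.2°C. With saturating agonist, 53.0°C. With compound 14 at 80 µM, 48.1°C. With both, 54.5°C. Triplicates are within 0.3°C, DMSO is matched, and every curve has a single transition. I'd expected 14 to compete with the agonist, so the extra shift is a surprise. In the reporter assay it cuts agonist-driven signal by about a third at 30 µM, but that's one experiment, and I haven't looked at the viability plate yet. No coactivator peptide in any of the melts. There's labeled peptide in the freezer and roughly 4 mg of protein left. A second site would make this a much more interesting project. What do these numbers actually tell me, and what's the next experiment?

The numbers suggest that 14 interacts with both the free and the agonist-bound domain, adding 1.9°C and 1.5°C respectively, well beyond your scatter. A weak competitor should add almost nothing to a truly saturating agonist, so a second site is a reasonable hypothesis. However, nonspecific, detergent-like binding at 80 µM can give shifts this size even with the pocket filled. The other alternatives are incomplete agonist occupancy at the melting temperature, or both ligands sharing a large pocket.

Read the viability plate before group meeting, because modest toxicity could explain the entire reporter drop. If the cells are healthy, the result still needs repeating as a dose response, with a constitutive reporter to catch direct effects on the readout.

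The next experiment I'd do is coactivator recruitment, by fluorescence polarization if your peptide's label is suitable. Titrate protein against about 10 nM peptide with saturating agonist, and choose a concentration giving 50 to 80% binding. Then titrate 14 from about 0.1 to 100 µM at two saturating agonist concentrations at least tenfold apart. Include 0.01% Tween 20 to discourage aggregation, wells without protein to catch optical interference, and unlabeled peptide as a displacement control if you have it. In 20 µL wells, this should take under 1 mg.

Alongside it, repeat the melts with an 80 µM CHAPS control, with and without agonist. Detergents can raise or lower Tm depending on the protein, so check what yours does. If CHAPS mimics 14, the melts can't establish a specific site.

If extra agonist pushes the inhibition curve well to the right, 14 is probably competing for the pocket. If the curve stays put, that supports a second site, and you can run full protein titrations at several doses of 14. Peptide affinity that keeps weakening suggests the coactivator groove, while a plateau suggests allostery. If recruitment is unchanged, repeat the melts as a dose series of 14 at both agonist levels, with an unrelated protein as a specificity control. Keep the remaining protein for direct binding or structural work, since nonspecific shifts can also grow with dose and claiming a site takes saturable binding with plausible stoichiometry, or a structure.

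For the meeting, I'd say that 14 slightly stabilizes the agonist-bound receptor, consistent with simultaneous binding, and that its specificity, site and functional effect are still open.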